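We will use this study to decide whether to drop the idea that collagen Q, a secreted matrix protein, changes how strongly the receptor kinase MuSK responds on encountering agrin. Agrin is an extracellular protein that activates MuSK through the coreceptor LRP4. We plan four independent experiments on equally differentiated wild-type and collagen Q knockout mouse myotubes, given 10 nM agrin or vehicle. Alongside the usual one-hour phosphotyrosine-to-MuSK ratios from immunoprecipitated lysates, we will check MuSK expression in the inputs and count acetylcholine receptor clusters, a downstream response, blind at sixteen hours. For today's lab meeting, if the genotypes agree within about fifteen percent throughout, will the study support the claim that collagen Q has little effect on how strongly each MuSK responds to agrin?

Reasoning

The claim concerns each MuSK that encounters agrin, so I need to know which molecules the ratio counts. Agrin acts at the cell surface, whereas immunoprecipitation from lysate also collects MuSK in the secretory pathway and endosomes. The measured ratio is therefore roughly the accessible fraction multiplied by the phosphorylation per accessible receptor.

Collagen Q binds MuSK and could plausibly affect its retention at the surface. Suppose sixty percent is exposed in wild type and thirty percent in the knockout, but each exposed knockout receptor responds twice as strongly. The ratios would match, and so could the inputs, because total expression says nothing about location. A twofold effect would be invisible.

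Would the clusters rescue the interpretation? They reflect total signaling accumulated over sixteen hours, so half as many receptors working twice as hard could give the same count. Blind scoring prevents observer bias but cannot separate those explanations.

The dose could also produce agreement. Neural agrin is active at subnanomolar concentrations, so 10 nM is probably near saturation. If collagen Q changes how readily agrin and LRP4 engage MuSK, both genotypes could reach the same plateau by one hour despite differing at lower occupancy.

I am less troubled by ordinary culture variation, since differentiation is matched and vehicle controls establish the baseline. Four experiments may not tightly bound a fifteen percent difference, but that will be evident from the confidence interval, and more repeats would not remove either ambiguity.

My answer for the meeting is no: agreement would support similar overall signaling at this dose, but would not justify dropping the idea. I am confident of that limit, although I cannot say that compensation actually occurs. What measurement would close the gap? Membrane-impermeable biotin can distinguish exposed MuSK from internal MuSK, but an hour with agrin leaves ample time for activation itself to move receptors inward. If that traffic differed between genotypes, labeling at the end would confuse initial availability with subsequent removal. I therefore need the surface level in cells that have never seen agrin, while retaining the whole-lysate precipitation to collect phosphorylated receptors wherever they have gone.

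I would run the four experiments with extra, unstimulated dishes of each genotype for surface biotinylation, then show the overall phosphorylation beside phosphorylation per starting surface receptor. An unchanged overall signal from half as much surface MuSK would, for example, suggest a doubled response per receptor. A lower agrin dose would guard against saturation, and blotting for a cytosolic protein would reveal leaky labeling. If the corrected values also matched with narrow intervals, I would consider the claim defensible for these cultures.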